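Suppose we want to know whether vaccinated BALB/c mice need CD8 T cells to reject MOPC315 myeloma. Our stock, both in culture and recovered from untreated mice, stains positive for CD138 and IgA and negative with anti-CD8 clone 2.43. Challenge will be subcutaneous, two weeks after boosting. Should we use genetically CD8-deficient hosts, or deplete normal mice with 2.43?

Depletion selects its victims by one molecule, and any other lineage displaying that molecule is also at risk. If the tumor is among them, its suppression can hide a loss of protection. This myeloma reportedly expresses CD4, which probably explains why anti-CD4 reduces its growth.

Such interference requires the antibody to bind the tumor. Here the target is CD8, and the depleting clone itself fails to stain the cells, either before or after growth in mice. Deficient hosts would therefore solve no problem, and would alter vaccine priming as well.

Choose ordinary depletion, which is appropriate for a tumor lacking the target. Give vaccinated and control mice antibody or isotype, starting two days before challenge. Use 100 µg every other day for two weeks and weekly thereafter, adjusted to measured depletion, and compare protection under the two treatments.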